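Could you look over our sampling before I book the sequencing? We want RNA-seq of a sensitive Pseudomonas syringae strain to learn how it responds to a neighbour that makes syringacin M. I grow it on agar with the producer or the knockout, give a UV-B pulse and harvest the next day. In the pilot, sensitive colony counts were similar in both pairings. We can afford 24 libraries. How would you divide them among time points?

Hold the booking, because your target cells may barely have met the bacteriocin. Even when its gene is induced, syringacin M probably remains inside the producer. Drying the grown mixture releases it, and suppression emerges during regrowth.

1. Spot 5 µL of each 1:1 mixture, washed and at OD600 0.01, onto filter discs. Use King's B with a 0.5% agar overlay containing 1 mM CaCl₂.
2. After 16 hours at 28°C, lift the discs into a sealed chamber with saturated MgCl₂ for 4 hours at room temperature. Leave controls undried.
3. Return them, without rinsing, to fresh overlays until hour 48.
4. Plate selectively and confirm that log10(sensitive CFU with knockout / sensitive CFU with producer) is positive. This behaviour is known from just one strain pair.

Then spend the libraries on both pairings in triplicate, sampled once before drying and three times during regrowth. The best time for RNA is unknown, so include an early one. Always compare the pairings at the same time point, since desiccation itself changes expression.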